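After human leukocytes are isolated by dextran sedimentation or Histopaque density separation, neutrophils give a weaker peroxidase signal on the ADVIA 120 analyser, and some move into the monocyte gate. The analyser uses this signal to tell the two cell types apart, so its differential on the isolated suspension reports too many monocytes and too few neutrophils. The shift occurs even with gentle sedimentation, and even in nearly pure granulocyte preparations. The cells keep their position in the baso channel, which measures nuclear features but cannot separate monocytes from lymphocytes.

A likely explanation is that neutrophils release some myeloperoxidase during isolation. It remains possible, however, that removing red cells and changing the surrounding fluid weakens the staining reaction with little enzyme loss. The same advice applies either way.

Use the analyser for the suspension's total leukocyte count, because moving cells between the neutrophil and monocyte gates does not change their sum. For composition, prepare a cytospin of the same suspension, apply a Pappenheim stain and count the cell types under the microscope. This recommendation rests on practical use with separated fractions rather than a numerical comparison with the automated differential, but identifying cells by appearance does not depend on peroxidase. Count several hundred cells, and more for a precise monocyte figure. If you also need the donor's own differential, run whole blood before isolation.

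The shift is established for human cells on the ADVIA 120 after these two isolation methods. The fraction of neutrophils misclassified is uncertain, so do not apply a fixed correction. Other peroxidase-based analysers, species and isolation methods may also be affected.

Before trusting an automated differential in those settings, compare it with a cytospin of the same suspension for a few donors. As a control, compare each automated whole-blood differential with a smear, and resolve any disagreement first. Excess monocytes and missing neutrophils beyond counting error, only after isolation, reveal the problem but not its cause, so use microscopy. If both comparisons agree to the precision you need and the neutrophil cloud has not shifted, keep the automated differential for that protocol and sample age.

The routine automated differential remains the right choice for fresh, unprocessed blood from healthy donors. After dextran or Histopaque isolation, take the total from the ADVIA 120 and the differential from a stained cytospin.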